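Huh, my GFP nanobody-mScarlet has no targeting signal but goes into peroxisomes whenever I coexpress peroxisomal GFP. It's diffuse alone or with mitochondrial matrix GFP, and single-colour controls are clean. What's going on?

Your nanobody is almost certainly piggybacking. Peroxisomes can import folded proteins and even assembled complexes, so the nanobody binds newly made GFP in the cytosol and travels in using GFP's targeting signal. Mitochondria thread their cargo through unfolded, so matrix GFP only forms the epitope once it is out of the nanobody's reach. With clean single-colour controls, everything you describe fits.

To confirm it, coexpress a peroxisomal protein that the nanobody doesn't bind, such as mTagBFP2 with the same signal, and the red should stay diffuse. Avoid CFP or YFP for this, since many GFP nanobodies recognise them. If your GFP is a membrane fusion facing the cytosol, the nanobody could simply be coating the surface. Protease protection with and without detergent would distinguish that from import.

Whether it needs fixing depends on your aim. As a way of delivering untagged cargo to peroxisomes, it's useful as it stands. If you want to report only cytosol-exposed GFP, express the GFP first, shut it off, allow import to finish and then induce the nanobody. Alternatively, anchor the nanobody to a cytosol-facing membrane, bearing in mind that it may then trap GFP outside, or apply purified nanobody after selectively permeabilising the plasma membrane with digitonin.

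Be careful about quantifying import from the green signal in these cells, because some nanobodies change GFP's brightness and mScarlet can quench it through FRET.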